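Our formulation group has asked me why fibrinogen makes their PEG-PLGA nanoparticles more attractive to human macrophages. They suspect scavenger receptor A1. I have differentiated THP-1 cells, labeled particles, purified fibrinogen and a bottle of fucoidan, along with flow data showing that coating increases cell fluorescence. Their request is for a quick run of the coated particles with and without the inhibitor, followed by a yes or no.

Those two samples could give them a false no. Saturating fucoidan can increase uptake of particles that carry no protein, and such an increase can offset the loss from blocking a receptor. This is known for PEG polymersomes in serum-free RAW 264.7 cells. Whether it extends to THP-1 cells and PLGA cores is an open question, which I can settle for our system by including naked particles.

First, I'll cross coating with treatment for every surface they supply, giving naked and fibrinogen-coated particles each a vehicle arm and a fucoidan arm. The cells must be washed and kept without serum, or my naked control will acquire its own coat.

Second, both particle types get a dose series that includes 2.5 mg/mL, with 30 minutes of pretreatment and two hours of uptake as starting conditions. A negative below saturation wouldn't persuade me.

Third, I'll remove the matching cell-only background and work out R, the median with fucoidan over the median with vehicle, separately for each differentiation.

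Fourth, I'll ask whether the two R values differ by testing the interaction of coating and treatment on log fluorescence. Their quotient, R(coated)/R(naked), is only descriptive, as it presumes equal stimulation of both.

Should naked uptake climb, a coated decline points toward recognition of fibrinogen, while a steady coated signal may conceal blockade. Parallel climbs provide no support for recognition. Should naked uptake hold steady, the simple comparison they wanted becomes reasonable.

Finally, I'll verify that the chosen dose leaves viability and surface SR-A1 intact. Circular dichroism will show whether the bound fibrinogen unfolds, and zeta potential will show whether charge shielding could explain the extra uptake. Because fucoidan binds more than one receptor, they get a yes only if knockdown or a blocking antibody agrees.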